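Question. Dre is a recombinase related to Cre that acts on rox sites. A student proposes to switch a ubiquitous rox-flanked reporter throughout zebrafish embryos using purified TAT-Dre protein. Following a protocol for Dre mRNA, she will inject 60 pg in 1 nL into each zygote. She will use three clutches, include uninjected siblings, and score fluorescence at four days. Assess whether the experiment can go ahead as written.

Model answer. Its weak point is the assumption that a picogram of protein is worth a picogram of the RNA encoding it. Ribosomes reuse each RNA, adding new enzyme as older enzyme disappears. Direct injection provides no further production, so the starting quantity may need to be much larger.

The student's 60 pg is such an unrenewed supply, and the likely error is too little recombination. Her uninjected siblings would not expose this, as they would look just like underdosed larvae. She could wrongly decide that tagged Dre is inactive in fish.

The evidence comes from TAT-Cre, for which lack of renewal is the probable explanation of a high dose requirement. It needs about 1 ng per zygote to give health and complete conversion in roughly two thirds of carriers. A tenth of that has no visible effect, and half gives chiefly mosaics. Toxicity is apparent at 10 ng, although its onset is unknown.

Dre's potency and toxicity must be measured separately. She should keep the 1 nL volume, load 0.5, 1, 2 and 5 µg/µL, and add mock-injected siblings. If underdosing is the obstacle, complete loss of the original colour should become commoner as the dose rises. She should then use the concentration yielding the most healthy, fully switched larvae.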